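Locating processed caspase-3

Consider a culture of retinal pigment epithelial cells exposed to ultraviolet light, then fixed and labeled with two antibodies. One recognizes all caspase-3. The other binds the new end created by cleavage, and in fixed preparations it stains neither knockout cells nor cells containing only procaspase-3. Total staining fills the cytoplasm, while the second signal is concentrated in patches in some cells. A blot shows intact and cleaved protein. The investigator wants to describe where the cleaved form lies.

An epitope that is exposed on a blot can be hidden in a fixed cell. This matters when cleavage is inferred from missing precursor staining, because inaccessible precursor then passes for cleaved protein. Such an inference must be tested in cells without detectable cleavage.

Here, however, a validated antibody recognizes the cut end itself, so the identification rests on a positive signal. The investigator can proceed normally by correcting for background, outlining the stained patches, and reporting them as sites of cleaved caspase-3. No additional control for precursor masking is needed.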